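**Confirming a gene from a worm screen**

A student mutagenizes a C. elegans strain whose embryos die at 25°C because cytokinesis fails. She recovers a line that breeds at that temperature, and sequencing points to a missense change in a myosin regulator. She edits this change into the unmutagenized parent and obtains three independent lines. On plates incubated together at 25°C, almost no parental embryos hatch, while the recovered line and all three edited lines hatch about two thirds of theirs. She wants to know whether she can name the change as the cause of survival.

She can, and the standard comparison at 25°C is the right basis for saying so.

That comparison can mislead when an edited line does much worse than the original isolate. A mutagenized animal may owe its survival to several variants together, so a real suppressor, moved away from its helpers, can leave nearly every embryo dead. Slightly cooler conditions are then needed to see its effect. Here, however, the edited lines hatch as well as the isolate at the temperature of the screen. The single change accounts for the rescue, and a temperature series is not needed to establish cause.

She should finish the work in the usual way.

1. Check that the records show the same plate temperature for all strains, with shifts made at the same stage and for the same time.
2. For each mother, divide hatched embryos by embryos laid. Compare these values among the parent, the isolate and each edited line.
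3. Report the three lines separately. Their agreement makes an accidental change during editing an unlikely explanation.
4. Restore the original base in the isolate and assay it at 25°C beside the controls. Loss of hatching would show that the isolate requires the change.
5. Put the change into wild type to learn whether it harms embryos. If it does, multiply the two single-mutant viabilities to get the value expected without interaction, and compare the double mutant with that product.
6. If possible, watch early divisions to see whether cytokinesis now finishes.

Her present data already support the statement that the missense change is sufficient to suppress lethality at 25°C.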